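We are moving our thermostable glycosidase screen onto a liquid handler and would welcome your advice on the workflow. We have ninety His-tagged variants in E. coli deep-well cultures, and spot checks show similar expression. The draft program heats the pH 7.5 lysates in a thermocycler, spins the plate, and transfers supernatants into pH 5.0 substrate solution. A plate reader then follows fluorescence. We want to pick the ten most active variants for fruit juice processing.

Replace the thermocycler step with metal-affinity tips or a resin filter plate. Protein that remains soluble after neutral heating may largely precipitate when the robot delivers it into acid. Your ranking could then reflect how much of each variant stays dissolved after that treatment, and good catalysts could be discarded.

Load clarified, unheated lysates onto cobalt resin and wash with neutral buffer. Elute in small volumes at pH 7.4 using 10 mM phosphate, 50 mM NaCl and 25 mM EDTA. If the glycosidase needs a chelatable metal, use about 240 mM imidazole and desalt. Equalize the concentrations and keep the stock plate neutral. Program acidification as part of reaction assembly, and verify the pH in spare wells.

This failure is known from just one reductase, so pilot the parent and several variants first. Hold them at screening pH, concentration and temperature for the whole read time, then spin. Compare pellets with supernatants by SDS-PAGE and confirm hydrolysis of a known substrate. If heated samples also pass, the thermocycler route is reasonable.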